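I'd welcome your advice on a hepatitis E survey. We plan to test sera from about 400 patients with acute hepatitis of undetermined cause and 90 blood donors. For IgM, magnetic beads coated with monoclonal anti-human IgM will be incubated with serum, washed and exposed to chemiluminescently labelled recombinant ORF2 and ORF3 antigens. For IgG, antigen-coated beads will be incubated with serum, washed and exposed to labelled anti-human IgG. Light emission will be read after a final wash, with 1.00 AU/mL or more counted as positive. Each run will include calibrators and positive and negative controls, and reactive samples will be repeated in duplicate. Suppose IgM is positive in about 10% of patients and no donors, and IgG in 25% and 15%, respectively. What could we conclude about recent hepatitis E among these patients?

You could conclude that about one in ten of these patients has serological evidence of recent hepatitis E, making it a likely cause of a meaningful minority of your unexplained cases. That is roughly 40 patients, with a 95% confidence interval of about 7% to 13%.

The IgM result carries that conclusion. IgM is usually present by the time hepatitis appears and fades over the following months. Finding none in 90 donors puts the background positive rate in healthy people below roughly 3% to 4%, well under the rate in patients. The capture format also avoids competition from specific IgG and reduces rheumatoid factor interference, while the controls and repeats guard against technical errors.

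The main thing I would weigh is that acutely ill patients can have nonspecific IgM that donors lack, particularly during Epstein-Barr virus or cytomegalovirus infection. To explain your result, though, such infections would have to be both very common in the group and frequently reactive in the assay. As a rough illustration, if 5% of patients had one and a fifth of those reacted, that would contribute only one percentage point. It could misclassify a few individuals, but is unlikely to account for 40.

The IgG results fit this reading. The 15% in donors indicates background exposure, and adding 10% recently infected patients to a similar background would give about 24%, close to your 25%. This is only supporting evidence, since IgG lasts for years and its prevalence varies with age. Patients with IgG alone should be classed as previously exposed.

I would report the finding as approximately 10% anti-HEV IgM positivity, indicating probable acute or recent infection, and reserve the term virologically confirmed for any patients in whom HEV RNA is detected.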